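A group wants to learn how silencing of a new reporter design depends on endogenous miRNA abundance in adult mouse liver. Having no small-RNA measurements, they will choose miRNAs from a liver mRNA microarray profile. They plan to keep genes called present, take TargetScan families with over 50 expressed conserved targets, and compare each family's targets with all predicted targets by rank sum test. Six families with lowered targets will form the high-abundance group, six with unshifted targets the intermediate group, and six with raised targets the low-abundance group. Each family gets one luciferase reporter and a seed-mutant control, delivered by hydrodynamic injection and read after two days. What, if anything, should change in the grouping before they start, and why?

The group has one liver mRNA profile and wants three levels of miRNA abundance from it. Target shifts are most informative when the same genes are compared with and without a miRNA, or across tissues, because each gene's baseline cancels. Here different genes are compared within one tissue, so modest repression is mixed with much larger differences in transcription, transcript stability and probe response.

Some parts of the plan worry me little. Requiring over 50 targets excludes some families but steadies the test. Using all predicted targets as background partly controls for long, conserved UTRs. Keeping only present genes may lose the most repressed targets, but restoring absent ones would mostly add noise. Hydrodynamic injection stresses the liver, yet it reaches hepatocytes, and the seed mutants should account for most general effects at two days.

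The harder problem is what the categories would mean even if the test worked perfectly. An abundant miRNA could lower its targets, so the first group is plausibly enriched for abundant families. But an absent miRNA does nothing to its targets, and the background consists largely of the same sorts of genes, regulated by other families. Its expected result is therefore little or no shift, which is exactly what they are calling intermediate.

Raised targets cannot indicate something scarcer than absence. Targets rise when a miRNA is removed, but nothing has been removed here. High ranks more probably mean that those sites happen to sit in genes the liver transcribes strongly. The intermediate and low groups could thus both consist mainly of barely expressed families, and similar silencing in the two would look like an abundance threshold in the reporter design.

I would replace the three target-based groups before cloning anything. They should sequence small RNA from a few livers matched for strain, age and sex, sum the reads by seed family, and choose six families from each of three widely separated abundance ranges, since ligation bias blurs small differences. I am confident that the proposed intermediate and low labels are unjustified, although I expect some of their high candidates to survive.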